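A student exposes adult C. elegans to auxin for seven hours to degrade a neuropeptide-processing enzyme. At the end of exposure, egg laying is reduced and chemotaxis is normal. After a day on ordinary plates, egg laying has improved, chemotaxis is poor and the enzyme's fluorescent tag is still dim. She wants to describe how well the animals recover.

Why might chemotaxis fail after exposure ends?

Depletion has continued, and behaviours lag protein loss by different amounts. Partial replenishment might support egg laying without sustaining chemotaxis.

How should she test this?

She should map both onsets in age-matched adults over about 1 to 24 hours of continuous auxin, expecting chemotaxis to fail later than seven hours. She should then measure enzyme and both behaviours against controls at 0, 24 and 48 hours after washout.

Is the chemotaxis defect irreversible?

She cannot tell, because the enzyme has not fully returned.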